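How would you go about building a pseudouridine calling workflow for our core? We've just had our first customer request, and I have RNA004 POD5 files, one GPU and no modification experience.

I'd use Dorado and modkit, testing them on a small subset first.

- Basecall with `dorado basecaller sup,pseU pod5/ > calls.bam`, using hac if your GPU is too slow.
- Align with dorado aligner, using splice settings for a genome, then sort and index. Avoid plain FASTQ conversion, which drops modification tags.
- Run modkit pileup, excluding variants and initially keeping sites with at least 30 valid reads and 10% modification.
- Subtract each site's 9-mer false-positive rate, measured in identically processed unmodified in vitro transcribed RNA (public RNA004 data if necessary). Prioritise sites still reaching 20%.
- Don't require U-to-C miscalls or count them as modified, since RNA004 often reads pseudouridine as U. This may not hold everywhere, so check known rRNA sites, if covered.
- Compare conditions with modkit dmr, ideally with three replicates each.

Fix software versions, models and thresholds for each project, and keep the POD5s. Deliver sites as candidates with coverage and percentages, reserving high confidence for those confirmed by BID-seq or writer knockdown.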